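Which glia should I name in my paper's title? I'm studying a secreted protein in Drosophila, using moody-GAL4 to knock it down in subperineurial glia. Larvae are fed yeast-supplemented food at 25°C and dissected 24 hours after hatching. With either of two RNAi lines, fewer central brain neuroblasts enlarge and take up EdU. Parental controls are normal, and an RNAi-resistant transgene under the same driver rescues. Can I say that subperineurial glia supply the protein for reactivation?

**Best answer:** You can't say that yet. In the brain at 24 hours, moody-GAL4 is active in most subperineurial glia but also in almost half of neuropil glia, meaning ensheathing glia and astrocytes. That is around 15 extra cells per hemisphere, and your phenotype could come from either group or both.

Your RNAi lines share the driver, and parental controls say nothing about its pattern. Rescue doesn't identify the source either, since a secreted protein can work when supplied by cells that never normally make it.

Those proportions rest on limited evidence, with subtypes identified by position, so check your own stock:

1. Cross moody-GAL4 to UAS-histone-RFP and co-stain with anti-Repo, which gives you countable glial nuclei.
2. Use the same yeasted food, 25°C and 24-hour dissection. Take stacks through complete hemispheres, and treat the ventral nerve cord as a separate dataset.
3. Ignoring RFP, sort all Repo-positive nuclei by location and morphology. Look for subperineurial glia at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil's edge.
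4. Calculate each subtype's coverage as its RFP-positive nuclei divided by all its nuclei. Calculate specificity as RFP-positive subperineurial nuclei divided by all RFP-positive nuclei. Expect roughly 95–100 glia per hemisphere, including about 18 cortex and 34 neuropil glia, and revisit your scoring if you are far off.
5. Report all the populations with substantial labeling. If the expected pattern holds, write, "The gene is needed in cells expressing moody-GAL4, including subperineurial glia and some neuropil glia at this stage in the brain."
6. For the narrower title, repeat the RNAi with drivers that distinguish these groups, or protect neuropil glia with GAL80, verifying each pattern by the same counts. Labeling alone doesn't prove that neuropil glia contribute. If reactivation still fails when they are spared, you have support for a subperineurial requirement.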